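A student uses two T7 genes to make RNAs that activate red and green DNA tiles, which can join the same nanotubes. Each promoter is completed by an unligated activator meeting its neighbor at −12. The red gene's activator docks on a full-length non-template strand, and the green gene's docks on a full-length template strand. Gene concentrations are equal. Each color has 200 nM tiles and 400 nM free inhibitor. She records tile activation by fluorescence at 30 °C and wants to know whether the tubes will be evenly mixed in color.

These curves arise as each RNA accumulates, neutralizes its inhibitor and then activates tiles, so transcription rate determines when each color becomes available.

**1. Will equal gene concentrations deliver both colors together?**

They probably will not. Red has a template nick, which performs nearly like an intact promoter. Green has a non-template nick, which transcribes roughly half as fast even though the strand being read is whole.

**2. What does that mean for the tubes?**

Assuming steady transcription and fast one-to-one binding, half-activation takes lag + (400 + 200/2) nM/r, where r is the RNA production rate. With similar lags, red finishes after making 600 nM RNA, when green has made only about 300 nM and remains inhibited. Expect red structures first and green growth later.

**3. How can she favor mixing?**

She should make green's non-template strand continuous, end its template strand at −12, and supply the remaining template bases with at least equimolar activator. Because the ratio is only loosely established, she should time both layouts against intact and activator-free controls, using one transcript and enzyme batch.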